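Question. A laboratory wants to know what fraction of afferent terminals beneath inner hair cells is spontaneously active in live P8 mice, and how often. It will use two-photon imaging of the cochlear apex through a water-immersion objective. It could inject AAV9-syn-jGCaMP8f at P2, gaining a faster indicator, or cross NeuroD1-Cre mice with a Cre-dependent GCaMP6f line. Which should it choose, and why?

Model answer. Both quantities require telling a silent object from one whose signals are too faint to see. For a very small object, that depends on the number of reporter molecules as well as on how well each performs. With too few, photon noise conceals the smaller events, and an object with no large ones is scored as inactive.

The virus has only six days to supply these terminals. Any shortfall would lower both the frequency and the active fraction, suggesting wrongly that many synapses are not yet working.

In this preparation the penalty is large: viral jGCaMP8f gives about one detected transient for every ten with transgenic GCaMP6. Weak expression is the probable cause, although it has not been separated from differences in indicator and mouse line. The laboratory should choose the cross, since adequate labelling is worth more to a baseline than speed. It should record each field for at least five minutes, sample both pillar and modiolar terminals, and check whether rate depends on resting brightness. The active fraction should be reported among visible terminals, with the recording duration stated.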